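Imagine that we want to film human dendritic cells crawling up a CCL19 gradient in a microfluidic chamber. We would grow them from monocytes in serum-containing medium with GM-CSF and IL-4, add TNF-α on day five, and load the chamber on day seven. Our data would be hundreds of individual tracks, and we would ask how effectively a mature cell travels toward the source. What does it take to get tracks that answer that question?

The biggest decision comes two days before you switch on the microscope. If you just add TNF-α and keep the IL-4 going at 25 ng/mL, your cells will have lost half to two-thirds of the surface CCR7 they could have had. That is the receptor for CCL19, and its loss is probably why such cells are poorer at chemotaxis. The deficit develops in the culture dish, so it comes along into any instrument. Nor will CD83 necessarily warn you, because it falls far less.

So on day five, we take the cells out of their old medium. We wash them in RPMI to be safe, since even one nanogram of IL-4 per milliliter depresses CCR7. Then they get 48 hours in fresh RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Notice that IL-4 is gone from that recipe.

On day seven, stain a sample for CCR7 and CD83. Film the rest with and without chemokine, and report how much the gradient adds to their forward movement.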